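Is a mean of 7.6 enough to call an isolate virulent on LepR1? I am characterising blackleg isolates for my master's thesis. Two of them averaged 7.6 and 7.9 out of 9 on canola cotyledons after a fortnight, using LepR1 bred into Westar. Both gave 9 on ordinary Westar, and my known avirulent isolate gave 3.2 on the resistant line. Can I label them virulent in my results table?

Such scores arise in two ways: the isolate escapes LepR1, or the plant's background weakens the response so much that an avirulent isolate spreads anyway. Westar-derived lines can do the latter, and only with some isolates, so your 3.2 cannot rule it out.

Label both undetermined. Rerun them on a strongly expressing line, such as Topas-LepR1, checked with several avirulent isolates and a virulent one. Provided they exceed about 8 on plain Topas at day 14, similar disease on Topas-LepR1 means virulence, while clear resistance, roughly 2–5, means avirulence.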